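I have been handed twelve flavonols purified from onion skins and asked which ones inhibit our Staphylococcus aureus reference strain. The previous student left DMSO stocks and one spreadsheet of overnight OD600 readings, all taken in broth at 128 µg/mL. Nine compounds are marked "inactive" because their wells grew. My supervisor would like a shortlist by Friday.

I can't discard those nine yet. Some flavonols inhibit only within a narrow window, with growth returning at two to four times the minimum inhibitory concentration (MIC). Something active at 32 could have failed here. For now, I'll write "no inhibition at 128 µg/mL overnight; MIC not determined."

Picking a lower dose won't solve this, since other flavonols need high concentrations, and myricetin can kill there without regrowth. Each compound needs its own twofold series from 8 to 512 µg/mL, and I must read every well.

I'll keep DMSO constant and prepare cell-free blanks at each dose, because color and precipitate affect OD. Percent inhibition is 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Anything reaching 50% at any dose makes the shortlist.

Hits then get a 2–512 µg/mL series. I'll report the lowest concentration that reproducibly prevents growth, plus any higher ones that permit it.

Evidence for these windows is thin and labs disagree, so I'll check any reversal in our strain by repeating it with hourly readings for 24 hours.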